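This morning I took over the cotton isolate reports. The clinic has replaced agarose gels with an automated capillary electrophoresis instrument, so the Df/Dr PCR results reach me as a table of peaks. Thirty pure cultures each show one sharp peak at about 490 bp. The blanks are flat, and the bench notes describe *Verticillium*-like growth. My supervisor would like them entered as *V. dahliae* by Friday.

The traces are tidy, but the instrument only measures the length and amount of whatever the primers copied. Df/Dr can copy a fragment of this size from *Gibellulopsis nigrescens*, as well as from *V. isaacii* and *V. longisporum* A1/D1. Since *G. nigrescens* inhabits cotton and passes for *Verticillium* on a plate, the bench notes don't rescue me. Flat blanks only speak to contamination.

I need the sequences themselves. I'll amplify all thirty with ITS1/ITS4, get clean reads, and align and trim them alongside verified sequences of *G. nigrescens* and the ten *Verticillium* species. Then I'll see where each falls in a bootstrapped tree, rooted on *Gibellulopsis*. Those among *V. dahliae* get the name once A1f/A1r comes up empty beside a good positive control, since one *V. longisporum* lineage would land there too.

Little is known about how much the cross-reaction varies between laboratories, so I'll try to borrow *G. nigrescens* DNA and see whether it peaks here. Anything without a read on Friday goes in as presumptive, with *G. nigrescens* not excluded.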